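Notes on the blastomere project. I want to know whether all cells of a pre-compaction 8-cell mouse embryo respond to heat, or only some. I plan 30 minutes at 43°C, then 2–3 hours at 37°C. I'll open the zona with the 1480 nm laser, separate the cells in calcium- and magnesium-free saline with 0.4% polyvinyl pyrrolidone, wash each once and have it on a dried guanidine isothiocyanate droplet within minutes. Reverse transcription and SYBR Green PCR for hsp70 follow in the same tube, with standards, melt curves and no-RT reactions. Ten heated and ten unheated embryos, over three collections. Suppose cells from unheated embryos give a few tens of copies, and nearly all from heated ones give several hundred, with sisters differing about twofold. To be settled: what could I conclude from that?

What my PCR sees is any hsp70 template, and the inducible genes lack introns, so genomic DNA counts too. Two closely related genes would supply roughly four to eight copies per cell, depending on replication. That could be a fair part of my baseline, which the no-RT reactions will show, but it cannot supply several hundred. Melt curves cover primer dimers.

Could the laser or dissociation induce the message? Lysis within minutes leaves little time for transcription, and unheated embryos get the same handling yet stay low.

Could a few responders make their sisters look positive? RNA leaking from a damaged cell would be greatly diluted by the dish and the wash. Sister cells can remain joined by cytoplasmic bridges, but these are unlikely to even out message across all eight. If only some cells responded, I would expect a group remaining at tens of copies beside a high group, and that is not what I see.

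I could conclude that essentially all the blastomeres respond to this heat shock, raising hsp70 RNA roughly tenfold by 2–3 hours. Twofold differences between sisters fit counting noise, reverse transcription variation and cell-cycle position, so they don't establish distinct classes. The rare low cells could be damaged or lost samples, and I wouldn't call them non-responders.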